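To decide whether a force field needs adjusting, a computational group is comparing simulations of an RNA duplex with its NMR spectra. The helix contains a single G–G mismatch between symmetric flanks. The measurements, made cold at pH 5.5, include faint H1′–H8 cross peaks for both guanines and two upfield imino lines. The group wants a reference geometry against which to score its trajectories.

The reference must explain how the signals arise, so derive it from the pair itself.

**Begin with bonding.** An anti guanine can donate its imino to O6 and its amino to N7 of a syn guanine. This Hoogsteen arrangement leaves the syn imino exposed. Either residue can take either role, and symmetric flanks make the two orientations about equally favorable.

**Predict the NOEs.** Intensity follows r⁻⁶, so the static ratio is I(syn)/I(anti) = (3.7 Å/2.5 Å)⁶ ≈ 10. Yet each residue is syn only about half the time. In slow exchange, leaving a state at rate k also adds k/π to its linewidth, and intermediate exchange can bury the peak in noise. Applying r = r(ref) × [I(ref)/I]^(1/6) then returns a falsely long distance. The resulting anti–anti reference would penalize a correct simulation.

**Predict the iminos.** The carbonyl-bonded anti imino resonates upfield. So does the exposed syn imino, which cold acid can preserve. Two lines therefore follow from just one imino bond, with both residues contributing to each line.

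**Deduce the test.** Exchange should also produce broad aromatic signals and may give extra neighboring iminos, so inspect those first. Stopping it should reveal the syn base. Only the anti role requires an imino donor, so placing N1-methylguanosine at one position traps that residue syn. Its C8 should then appear some 4 ppm downfield of helical anti values in a carbon–proton correlation spectrum, and its H1′–H8 NOE should approach cytosine H5–H6. Its C1′ need not shift.

**Deduce the control.** Selecting an existing state should remove the syn imino and scarcely move the rest. Broader changes make the analogue doubtful. Precedent covers only a few short, mildly acidic duplexes, so perform this comparison.

**Construct the reference.** Once the model passes, score against each orientation separately. Accept trans α and γ with a C3′-endo sugar in the syn residue, and demand neither distances from broadened peaks nor the C1′–C1′ contraction of purine–pyrimidine Hoogsteen pairs.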